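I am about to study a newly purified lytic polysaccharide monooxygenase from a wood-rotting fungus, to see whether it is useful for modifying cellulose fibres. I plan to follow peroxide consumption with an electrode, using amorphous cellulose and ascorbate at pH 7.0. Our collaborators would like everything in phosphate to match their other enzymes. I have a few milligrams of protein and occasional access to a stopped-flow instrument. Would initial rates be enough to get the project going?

Start in MOPS, and admit phosphate only after comparing reduction, initial rate and lifetime. In the fungal enzyme NcAA9C at pH 7.0, phosphate slows copper reduction about tenfold and hastens inactivation on xyloglucan without changing the initial rate. The bacterial enzyme SmAA10A is little affected on chitin. For your enzyme on cellulose, assume neither outcome.

1. Begin with a cheap screen. Add 2 µM enzyme to 1 mM 2,6-dimethoxyphenol and 50 µM H2O2 in 50 mM MOPS containing 0–500 mM phosphate, all at pH 7.0 and 30 °C. Read the slope at 473 nm between 10 and 20 seconds after addition. A marked drop flags sensitivity. A steady rate makes slowed reduction unlikely, but does not test lifetime.
2. Prepare both buffers at 50 mM and pH 7.0, with 0.1 M KCl for the electrode. Start with 50 nM enzyme, 100 µM H2O2, 100 µM ascorbate and about 4 g/L cellulose. Adjust the enzyme and substrate loadings to get a measurable curve, keeping them identical between buffers.
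3. Record the starting slope and then the entire curve. The late part carries the information about survival, so give it most of your attention.
4. If a trace flattens with peroxide remaining, add fresh enzyme. Renewed consumption shows that the first dose was inactivated and that the reagents had not run out.
5. Use your stopped-flow time to follow reduction by fluorescence under anaerobic conditions, with 10–200 µM ascorbate in each buffer. Plot the observed rate constants against ascorbate concentration and compare the slopes. The electrode cannot replace this measurement, because a reduced enzyme makes several cleavages before needing another electron. An ascorbate-and-air assay can hide the difference as well.

Begin the fibre work in MOPS now, and tell your collaborators that you will move to phosphate only if it matches MOPS on all three measurements.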